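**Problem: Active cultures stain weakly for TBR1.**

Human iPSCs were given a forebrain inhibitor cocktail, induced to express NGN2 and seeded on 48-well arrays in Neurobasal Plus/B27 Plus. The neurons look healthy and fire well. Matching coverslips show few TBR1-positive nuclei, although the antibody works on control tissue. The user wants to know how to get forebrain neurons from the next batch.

**Cause.** This pattern arises when neurons meet Plus medium while their regional identity is still unsettled. Early exposure lowers TBR1 and raises posterior genes such as HOXA1, even in properly patterned cells, while firing continues. Retinoids in the supplement are suspected, but this is unproven.

**Remedy.** Above all, withhold Plus for the first week after replating.

1. Pattern the iPSCs for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, using E6 for one day and then N2B27. Finish before induction, since changing medium alone will not confer forebrain identity. Do not substitute XAV939 for IWP2, because it lets neural crest form.
2. Confirm PAX6 and FOXG1 with little SOX10. Wash, then add 2 µg/mL doxycycline for two days.
3. Replate in standard Neurobasal with B27 without vitamin A, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Spot 30,000 cells per well with dilute Matrigel onto PEI-coated electrodes. Count this as day 0.
4. On day 2, exchange 70% with the same medium.
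5. On day 5, give 1 µg/mL mitomycin C for one hour. Replace all the medium with retinoid-free medium containing 100 nM RO4929097.
6. On day 7, move to Neurobasal Plus/B27 Plus, which now supports strong firing with little effect on identity. Replace half every four to five days.

**Verification.** On day 14, expect about four in five cells to stain for FOXG1 and for TBR1, with low HOXA1 and PRPH. Do not rely on BRN2 or CUX1/2, which unpatterned NGN2 neurons also express. Without astrocytes, firing begins near day 17 and peaks by about day 40.

Support for this schedule comes from few lines, and is firmer for telencephalic than for specifically cortical identity. Check your line by comparing markers in sister wells that receive Plus immediately, after a week or never.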